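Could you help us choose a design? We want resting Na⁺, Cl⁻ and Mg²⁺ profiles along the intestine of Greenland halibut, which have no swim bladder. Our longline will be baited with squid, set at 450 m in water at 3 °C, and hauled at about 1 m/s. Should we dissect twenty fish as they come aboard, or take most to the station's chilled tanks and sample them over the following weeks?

Most people would ask about expanding gas crushing the viscera, but your fish have no bladder to inflate. I would look instead at the haul, which moves a compartment with an opening rapidly through a liquid unlike its contents. Whenever that happens, outside liquid may be driven in. It alters the region nearest the entrance most, so collection can create a gradient of its own.

Here the compartment is the gut, and seawater has more NaCl and less Mg²⁺ than intestinal fluid. Intrusion would raise anterior Na⁺, Cl⁻ and osmolality and dilute Mg²⁺. You would see salt falling towards the rectum and credit it to absorption. In angled fish, an ascent of just eight minutes probably does this, even without a swim bladder. For longlined halibut it is a suspicion, which your second design can check.

So take the resting values from recovered fish, provided that they survive the haul well. Put most straight into aerated seawater at 3 °C, and dissect the others on deck as a capture-affected comparison. Nine days to seven weeks of holding is a reasonable guide, but the minimum is unknown, so stagger sampling and look for a plateau. Leave the fish unfed and unhandled for the last four days or more. In both groups, take blood, euthanise, and drain each segment separately. Resting gut fluid should nearly match plasma in osmolality. An anterior excess near 100 mOsm/kg in the deck fish, with high Na⁺ and low Mg²⁺, would point to seawater.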